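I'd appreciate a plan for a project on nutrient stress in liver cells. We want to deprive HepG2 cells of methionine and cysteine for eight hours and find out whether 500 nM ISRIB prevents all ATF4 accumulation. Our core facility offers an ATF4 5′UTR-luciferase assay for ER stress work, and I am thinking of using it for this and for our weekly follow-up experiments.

Start with Westerns for native ATF4 in deprived HepG2 cells at eight hours. In HEK293T cells starved of the same amino acids, 200 nM ISRIB removes the reporter response entirely while leaving part of the protein response, even though both disappear under ER stress. Whether your cells and dose behave that way is unknown, so the facility's ER stress experience cannot vouch for your assay.

Before moving the weekly work to luciferase, qualify it as follows.

1. Plate HepG2 reporter cells in triplicate for complete medium, deprivation and 2 µg/ml tunicamycin, each with and without your 500 nM ISRIB.
2. Measure light output and ATF4 protein together at eight hours.
3. Require that ISRIB block both signals under tunicamycin.
4. Require that deprivation raise both enough to tell a partial block from a total one.
5. Compare the inhibition of the two signals in deprived cells.

If the controls pass and inhibition is similar, adopt the reporter for that line, dose and time only. Otherwise, run the follow-ups by Western.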